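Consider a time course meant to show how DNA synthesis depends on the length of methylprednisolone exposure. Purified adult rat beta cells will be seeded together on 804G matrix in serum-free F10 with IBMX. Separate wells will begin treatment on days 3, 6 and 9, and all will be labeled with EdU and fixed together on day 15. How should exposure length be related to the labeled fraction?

Start every well on day 1 and stagger the harvests. With a shared harvest, starting day equals 15 minus exposure length, so shorter exposures necessarily begin in older cultures. These cells remain viable but lose their proliferative response to methylprednisolone by day 6. The six- and nine-day exposures would therefore read as negative, falsely implying that the drug needs twelve days. It needs about three, and continuous early treatment sustains the response through day 15. Renew the steroid every 72 hours and harvest on days 7, 10 and 13, each after 72 hours of EdU, against age-matched vehicle.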